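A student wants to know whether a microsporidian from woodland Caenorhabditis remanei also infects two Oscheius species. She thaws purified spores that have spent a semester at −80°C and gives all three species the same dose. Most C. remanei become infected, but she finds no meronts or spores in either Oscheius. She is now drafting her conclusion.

**Does her control establish that Oscheius cannot be infected?**

It does not. Frozen storage can leave spores able to infect a permissive host but unable to infect a marginal one.

**What should she do before concluding?**

She should purify spores from live cultures and plate them that day, unfrozen, at equal doses on all three species. Any species infected only then is weakly susceptible.

**Is the loss certain?**

No, the evidence is slight. She can check by testing one preparation before and after storage, at identical doses, on its least susceptible host.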